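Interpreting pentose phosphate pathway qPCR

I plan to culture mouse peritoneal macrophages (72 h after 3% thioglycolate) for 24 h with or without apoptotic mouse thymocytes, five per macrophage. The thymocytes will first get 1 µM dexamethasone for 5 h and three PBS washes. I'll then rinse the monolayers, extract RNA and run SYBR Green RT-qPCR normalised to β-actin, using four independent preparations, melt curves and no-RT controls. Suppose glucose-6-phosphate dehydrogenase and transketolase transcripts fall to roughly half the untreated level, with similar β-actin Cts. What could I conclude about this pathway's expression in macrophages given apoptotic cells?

Because both cell types are mouse, your primers will amplify any thymocyte transcripts that survive in engulfed or adherent cells. To halve the normalised values by dilution alone, though, thymocytes would have to supply about half of all the β-actin message while contributing almost none of either target. A thymocyte holds roughly a tenth or less of the RNA of a large elicited macrophage, so even five intact cells would struggle to do that. Yours will be degrading their mRNA through apoptosis, being digested after engulfment or being rinsed away, leaving little at 24 h. Similar β-actin Cts add reassurance if you load equal fractions of each well, since doubling actin would bring its Ct forward by a cycle. They say less about contamination if you load equal RNA masses, but then argue against a twofold induction of the reference.

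Dexamethasone carryover is also worth considering, since macrophages respond to nanomolar concentrations. Three washes, each leaving roughly a few percent of the liquid, would take 1 µM well below that range. Cell-associated steroid clears less efficiently, but the thymocytes' tiny total volume is diluted again in the culture, making it an unlikely cause of a twofold fall.

If the decrease holds across your four preparations, you can reasonably conclude that exposure to apoptotic thymocytes lowers macrophage glucose-6-phosphate dehydrogenase and transketolase mRNA to about half at 24 h. That supports reduced expression of key genes in both the oxidative and non-oxidative branches of the pathway, averaged over the culture. It does not by itself establish lower enzyme activity or flux, which would need activity assays or labelled-glucose tracing, or show whether engulfment, contact or released factors provide the signal.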